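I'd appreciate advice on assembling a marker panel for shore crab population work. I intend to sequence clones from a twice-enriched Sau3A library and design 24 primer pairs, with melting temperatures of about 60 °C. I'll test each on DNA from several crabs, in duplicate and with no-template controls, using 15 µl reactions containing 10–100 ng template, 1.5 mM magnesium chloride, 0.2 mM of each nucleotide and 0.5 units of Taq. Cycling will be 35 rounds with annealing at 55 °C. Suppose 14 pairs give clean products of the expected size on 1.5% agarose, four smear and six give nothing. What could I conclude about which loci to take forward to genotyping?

Let's follow a primer through the tube. While we set up, it may pair loosely with the wrong sequence, and Taq can extend it a little, which could contribute to a smear. Heating then opens the crab DNA, and at 55 °C our primer sits about five degrees below its melting temperature, with enough free magnesium for extension. Might those conditions cost us good markers? They could cost us a few, since some smears may clear with warmer annealing and some blanks may respond to more magnesium. But that would only change our decision if we were left short of loci, and it doesn't undermine the 14 successes.

Now we follow the template. Our cloned fragment has been cut, ligated and enriched twice, so it may have been joined to an unrelated fragment or copied many times. Primers spanning an artificial join will generally find no matching stretch in crab DNA, so products of the expected size largely dismiss that worry for our 14. Repeated clones would amplify perfectly well, but we can catch them by comparing flanking sequences before ordering primers.

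Finally, our product enters the gel, where alleles differing by a few bases travel together. A clean band therefore tells us little about variation, and a crab with one non-amplifying allele still gives a band. Those are the normal questions for the next stage.

So we can conclude that the 14 clean pairs are sound candidates, and take them forward. We would size their fluorescently labelled products by capillary electrophoresis in roughly 30 crabs from one population, keeping those that are polymorphic, easy to score, independent and free of marked heterozygote deficits. The other ten have only failed under these conditions. We can set them aside and, if we need more markers, try an annealing gradient on the four smearing pairs first.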